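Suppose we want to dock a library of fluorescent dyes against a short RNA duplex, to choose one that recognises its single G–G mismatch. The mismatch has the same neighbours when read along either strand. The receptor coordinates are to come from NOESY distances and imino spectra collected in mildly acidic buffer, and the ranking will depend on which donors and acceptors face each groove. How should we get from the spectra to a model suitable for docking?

Most people would first convert cross-peak volumes into distances, call each guanine with a weak H1′–H8 NOE anti, and give every visible imino a hydrogen bond. Following the signal back to its source shows how this can put the wrong base edges in the grooves.

At short mixing times, volume V varies as the inverse sixth power of distance, so

r = r(ref) × [V(ref)/V]^(1/6).

The H1′–H8 distance is roughly 2.5 Å for syn and 3.7 Å for anti, which makes the syn peak about ten times stronger. Now let p be the syn population and f the fraction of the peak that we actually recover. Approximately,

V(measured)/V(anti) = f × [10p + (1 − p)].

A ratio near one implies a small p only if f is near one. A half-syn guanine with only a fifth of its peak measurable gives the same ratio.

That matters because symmetrically flanked G–G mismatches can give broad aromatic and NOESY peaks, plus two upfield iminos. The probable explanation is a Hoogsteen pair exchanging between syn–anti and anti–syn, with the anti imino bonded and the syn imino exposed. We must therefore recover the signal or use another observable.

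1. Inspect H8 and H1′ linewidths and intensities. Sharp, full peaks with weak NOEs and anti-range C8 shifts justify anti–anti.
2. If they are broad, withhold anti restraints and record imino and aromatic spectra at several temperatures well below melting.
3. Run a short-mixing NOESY where H8 is sharpest. An NOE clearly exceeding those of Watson–Crick guanines reveals syn.
4. If broadening persists, try N1-methylguanosine at one mismatch position and look for a downfield C8 shift.
5. Since the methyl could impose syn, accept the analogue only if the remaining iminos nearly match the unmodified RNA.

If these tests support Hoogsteen pairing, leave the syn imino without a hydrogen-bond restraint and dock against both orientations.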